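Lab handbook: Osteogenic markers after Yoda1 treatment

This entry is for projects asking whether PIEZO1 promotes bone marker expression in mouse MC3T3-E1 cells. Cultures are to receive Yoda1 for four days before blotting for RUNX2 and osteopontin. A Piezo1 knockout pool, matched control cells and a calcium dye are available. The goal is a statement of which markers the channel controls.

Test PIEZO1 dependence on the day-four blots themselves.

1. Run knockout and control cells together, with vehicle and your working Yoda1 dose. Calcium cannot substitute: pooled knockout MDA-MB-468 breast cancer cells lose that response yet keep part of their late vimentin and E-cadherin changes.
2. Compare responses for each marker, because results differ between laboratories and slow effects often disappear with the channel.
3. Try validated null clones before labelling any remainder off-target, since pools can retain functional alleles.
4. Report as PIEZO1-dependent only what the knockout takes away.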